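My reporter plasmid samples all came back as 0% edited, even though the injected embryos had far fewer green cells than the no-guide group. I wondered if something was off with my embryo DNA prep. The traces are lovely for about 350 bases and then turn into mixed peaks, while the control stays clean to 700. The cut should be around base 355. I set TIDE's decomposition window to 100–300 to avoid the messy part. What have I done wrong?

Your decomposition window is on the wrong side of the cut. The messy part is the editing signal: molecules with different indels read identically up to the break, then fall out of register. Bases 100 to 300 are the same in edited and unedited DNA, so TIDE reported 0%.

Mixed peaks starting at the cut, a clean control and fewer green cells all suggest that the editing worked and your DNA prep is fine. Reanalyze the same files:

- Keep the alignment window upstream of the cut, at roughly 100 to 320.
- Set the decomposition window to about 385 to 650, where the control is still clean.
- Raise the maximum indel size to about 20, since embryos often make deletions beyond the default of 10. If you go higher, move the window's start further downstream.
- Use the no-guide trace as the control, and check that TIDE places the cut near 355.

You should see the aberrant signal rise at the cut, ideally with an R² above 0.9. If the fit stays poor, allow larger indels or sequence from the other side. Amplicon sequencing is the fallback for a mixture too complex to decompose.

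The percentage may not match the loss of green cells, because TIDE misses large deletions and degraded plasmid, and counts copies that were never expressed.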